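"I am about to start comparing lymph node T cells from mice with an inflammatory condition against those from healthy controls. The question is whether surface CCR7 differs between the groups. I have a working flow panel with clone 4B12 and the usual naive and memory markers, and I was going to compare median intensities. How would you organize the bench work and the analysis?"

Split every animal's cells and briefly acid-wash one half before adding any antibody. Inflamed and healthy nodes may contain different amounts of CCL19, which can sit on CCR7 and reduce 4B12 binding. With only a direct stain, you cannot tell fewer receptors from more occupied ones.

1. Run a pilot, since the supporting evidence is narrow and other labs' findings differ. Incubate healthy cells with CCL19 on ice. If staining is unaffected, you can skip stripping. If it drops, try acid exposures between 15 and 60 seconds. Use the briefest that recovers the signal while sparing viability, lineage markers and CCR7 on unloaded cells.
2. Keep everything cold from harvest onward. Warming lets ligand detach and receptors recycle, which confuses masking with internalization.
3. Prepare acid and mock tubes for both groups, with a fluorescence-minus-one control for each.
4. Resuspend the acid half in ice-cold 0.2 M acetic acid plus 0.5 M NaCl for your chosen time, and the mock half in cold neutral buffer.
5. Flood with cold buffered medium straight away, then wash twice.
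6. Apply the same panel and viability dye throughout, in the cold if the signal is adequate.
7. For each matched subset, subtract background from the median to obtain S. Use 1 − S(mock)/S(acid) as a rough masking index per mouse. Show both signals and test whether the wash alters the group difference.

Pay most attention to which group moves. Dim cells climbing to the level of washed controls point to occupancy, while controls sinking toward the dim cells point to damage. If some difference survives, look for internalization or reduced synthesis with permeabilized staining and mRNA, remembering that mechanisms can coexist.

Finally, confirm the cause by measuring ligand or removing its source. Any claim about retention also needs egress measurements or cell counts in nodes and target tissue.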